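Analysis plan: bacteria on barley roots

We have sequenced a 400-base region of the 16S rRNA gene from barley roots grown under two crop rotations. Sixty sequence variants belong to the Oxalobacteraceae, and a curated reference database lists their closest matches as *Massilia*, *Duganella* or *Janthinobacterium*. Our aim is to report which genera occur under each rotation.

Closely related genera differ at few 16S positions, so a handful of misaligned bases can rearrange their tree, even in a curated database. Adding our variants to a fixed alignment would inherit its errors and labels, and bootstrapping would reuse the same columns. We will therefore proceed as follows.

1. We will export references spanning each candidate group and add near-full-length sequences from cultured members of every neighbouring genus.
2. We will remove all gaps and realign references and variants together in MAFFT.
3. We will build maximum likelihood and Bayesian trees under a model selected from the data, then repeat with the original alignment and with everything trimmed to our amplicon.
4. We will check whether identically labelled references stay together, naming genera only where realigned placements remain supported at both lengths. Other variants will receive the family name and database label.

The precedent comes from freshwater Comamonadaceae, where the tribe Lhab-A2 appears to combine *Limnohabitans* with *Polaromonas* relatives. Our family may be unaffected, which comparing the two alignments will help us judge.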